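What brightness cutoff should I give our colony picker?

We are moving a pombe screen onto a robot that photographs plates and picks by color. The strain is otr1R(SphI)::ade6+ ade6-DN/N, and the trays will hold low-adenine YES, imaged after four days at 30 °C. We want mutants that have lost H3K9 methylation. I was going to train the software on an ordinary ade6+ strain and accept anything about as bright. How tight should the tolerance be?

Train it on clr4∆ carrying your reporter and ade6-DN/N. With that deletion, colonies lacking H3K9 methylation are pink, although they can be almost white with ade6-m210. A window centered on ade6+ white would have the robot reject the mutants you want.

Results vary from lab to lab, so start by imaging the parent, that clr4∆ control and the native ade6+ strain on one tray under your screening conditions. If clr4∆ is clearly pinker than ade6+, set the window to cover the spread of its colonies. If the two overlap, accept everything pale.

Don't sort the output by brightness, because it doesn't measure how much heterochromatin is gone. Some chaperone mutants are nearly white while retaining it at subtelomeres. Nor is every pink a hit, so restreak the picks, confirm them by reporter RT-qPCR, and establish loss of the mark by H3K9me2 ChIP at dg and tlh relative to act1.

Program two destinations, with clr4∆ matches going to your main plate and anything whiter going to a reserve.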